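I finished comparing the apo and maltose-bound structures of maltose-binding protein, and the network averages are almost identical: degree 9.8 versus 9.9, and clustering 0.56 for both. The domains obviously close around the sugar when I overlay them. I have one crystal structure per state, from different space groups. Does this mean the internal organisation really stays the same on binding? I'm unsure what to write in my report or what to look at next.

No, it only means that these averages are insensitive to the change. Maltose-binding protein closes by a hinge rotation of roughly 35 degrees, with each domain staying nearly rigid. Most contacts lie within the domains and survive, so your numbers are what I would expect. Across about 370 residues, a degree increase of 0.1 is only around 20 net contacts, and it can hide larger gains and losses that cancel.

I would look at which contacts change, in this order:

1. Make the graphs comparable. Use the same residues and cutoff, keep one chain and one alternate conformation, and leave out waters and maltose for now.
2. Subtract the contact maps and draw gained and lost contacts on the structure. Expect gains across the cleft and changes around and behind the hinge.
3. Superimpose each domain separately. An RMSD below about 1 Å, with most internal contacts retained, supports preserved organisation within that domain.
4. Check that the changes are robust. For C-alpha graphs, repeat at 7, 8 and 8.5 Å, and trust contacts whose distance shifts by more than about 1 Å. A 4.5 Å heavy-atom graph will show side-chain repacking better.
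5. Compare degree and betweenness per residue, then add maltose as a node to see how it bridges the domains.

With different space groups, some surface differences may come from crystal packing. Generate symmetry mates in PyMOL and flag changes near lattice contacts. The PDB holds other open and closed structures of this protein, so comparing two of the same state gives you a useful noise baseline. Your single pair cannot support a significance test.

For the report, you could write: "Mean degree (9.8 versus 9.9) and clustering (0.56 in both) were nearly unchanged despite domain closure, consistent with largely rigid-body motion. These averages do not exclude local rearrangements, and with one structure per state in different space groups, small differences cannot be attributed to binding alone."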